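Seconds in nearly boiling water will kill a nematode, yet fluorescent tags fastened to its membranes generally remain bright. The gut's interfering glow mostly disappears, though no one knows how, so an apparently ruinous step can give a clearer picture.

Formalin, similarly, kills coral algae but reportedly leaves a record of their condition. Cells fixed alive resist trypan blue, while previously dead ones stain. This too is unexplained. Each measurement relies on something more durable than life.

**Exercise**

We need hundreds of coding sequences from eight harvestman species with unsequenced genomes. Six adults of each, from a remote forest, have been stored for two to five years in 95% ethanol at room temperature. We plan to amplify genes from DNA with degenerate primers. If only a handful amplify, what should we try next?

**Solution**

The plan bypasses a direct source in preserved material. Such sources are easily underrated, because detection may need very little to persist. Here RNA fragments could be the equivalent of the tags or the dye barrier, and ignoring them might sacrifice thousands of genes.

Spiders stored this way for years can yield rich transcriptomes, probably thanks to dehydration. For harvestmen that is plausible but unproven, so run a pilot before recollecting. Keep vouchers, and grind a few whole animals, including the oldest, over liquid nitrogen. Extract with 900 µl of TRIzol and 8 µl of glycogen, then sequence amplified cDNA. Success should show as thousands of assembled coding sequences.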